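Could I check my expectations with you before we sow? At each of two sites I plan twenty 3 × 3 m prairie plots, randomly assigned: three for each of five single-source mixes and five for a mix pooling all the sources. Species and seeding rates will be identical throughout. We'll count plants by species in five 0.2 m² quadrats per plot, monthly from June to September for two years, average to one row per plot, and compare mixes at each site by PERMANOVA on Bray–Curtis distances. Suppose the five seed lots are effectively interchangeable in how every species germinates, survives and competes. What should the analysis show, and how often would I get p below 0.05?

Let's start with what PERMANOVA needs. It was built for community counts like these, and its permutation test relies on plots being exchangeable when treatments do nothing. We have randomised the plots and reduced the quadrats and dates to one row each, so repeated counts are not posing as independent replicates. Patchy soil adds noise, but randomisation keeps the test valid.

We might worry about three plots versus five, since unequal replication makes PERMANOVA sensitive to differences in spread. Could pooling sources make those five plots more uniform? It could if sources performed differently, because mixing would average over their successes and failures. Here, though, the lots are interchangeable and the species and rates are identical, so a pooled seed behaves like any other. The groups have the same underlying spread. The centroids of smaller groups are less precisely estimated, but the permutations preserve group sizes and already account for that.

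We should therefore expect overlapping mixes, a pseudo-F around 1, and p-values spread roughly uniformly between zero and one. With six groups and twenty plots, we have 5 and 14 degrees of freedom, so R² will average about 5/19, or 0.26, purely by chance. We will get p below 0.05 about 5% of the time at each site. Across two independent sites, the chance of at least one such result is about 10%, and the chance of both is about 0.25%.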